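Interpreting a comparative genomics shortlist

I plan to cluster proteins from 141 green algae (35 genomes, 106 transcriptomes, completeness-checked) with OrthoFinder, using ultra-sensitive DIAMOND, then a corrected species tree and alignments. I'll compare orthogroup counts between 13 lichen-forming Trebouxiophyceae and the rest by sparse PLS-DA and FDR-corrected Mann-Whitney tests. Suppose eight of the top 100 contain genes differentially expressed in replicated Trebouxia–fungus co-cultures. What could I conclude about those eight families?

The obvious reading is that these eight families were gained or expanded in lichen-forming algae and are used in symbiosis, since their distribution tracks the lifestyle and their expression responds to the fungus.

That reading depends on orthogroup counts reflecting real gene content. Clustering can split a divergent family, so that other algae appear to lack a gene that has simply been placed in another orthogroup. It can also merge paralogues or proteins sharing a domain, creating an apparent expansion. Sensitive searches and a corrected species tree reduce these errors but do not remove them.

A low overall error rate would not protect your shortlist. Splits tend to follow lineages, your 13 lichen formers all belong to one class, and you are selecting the most lopsided counts from thousands of groups. That selection concentrates exactly these artefacts. Both statistical methods use the same counts, and FDR correction cannot detect a wrongly defined family. With 106 transcriptomes, some absences will also be unexpressed genes.

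The co-cultures do not validate the counts, because a gene shared by all green algae can respond to a fungus and still be misclustered. Eight overlaps could also arise by chance if roughly 8% of comparable orthogroups contain a responsive gene.

For each family, search all 141 datasets directly, including the genome assemblies, then align the homologues and build a gene tree. Recount the true orthologues and test whether the association survives accounting for shared ancestry, paying particular attention to free-living relatives with genomes. Several of the eight could drop out, and the present data cannot tell you which.

What holds for now is that you have eight candidates containing genes that respond to co-culture in Trebouxia. Only those that survive the gene-tree checks should be called evolutionarily associated with lichen formation, and demonstrating a role in symbiosis would take functional experiments.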